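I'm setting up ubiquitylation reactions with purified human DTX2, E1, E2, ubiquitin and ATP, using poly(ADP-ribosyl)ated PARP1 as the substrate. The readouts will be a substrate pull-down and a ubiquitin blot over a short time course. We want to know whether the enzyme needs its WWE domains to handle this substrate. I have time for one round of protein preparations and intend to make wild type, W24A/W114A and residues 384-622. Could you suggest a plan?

Include residues 176-622 in that round, because this protein lacks the WWE domains while retaining the rest. In HEK293T cells, it binds and monoubiquitylates a tankyrase fragment when overexpressed, even though W24A/W114A induces no modification and 384-622 cannot bind. Whether that carries over to purified components and PARP1 is unknown, but two dead preparations could mislead you.

1. Purify the variants identically, remove aggregates by size exclusion and measure the soluble concentrations.
2. Run each at the same three concentrations, with one substrate batch. Include reactions without ligase and with the inactive RING mutant C412A/C415A.
3. Measure binding in its own pull-down. Quantify ubiquitin on the substrate above the no-ligase background, keeping it distinct from ligase self-modification.
4. If the deletion is inactive or needs extra enzyme, withhold the word "dispensable". Check folding, for instance by thermal unfolding and self-ubiquitylation, before claiming a requirement.

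If it works at equal concentration, report that residues 176-622 suffice in this reaction, and leave the domains' role in intact DTX2 for a separate experiment.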